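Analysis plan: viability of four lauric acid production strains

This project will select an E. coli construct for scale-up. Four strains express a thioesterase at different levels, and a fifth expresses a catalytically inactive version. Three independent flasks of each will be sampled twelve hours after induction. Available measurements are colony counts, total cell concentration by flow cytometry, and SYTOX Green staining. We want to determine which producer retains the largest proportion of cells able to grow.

We will count each plate repeatedly until every strain has reached a plateau, and rank strains on final counts alone. Cells stressed by fatty acid production can go on yielding new colonies for about five days, with delays that vary between constructs. One early reading would confuse quick recovery with high survival and could eliminate the most viable strain. Replication would not remove that bias.

1. We will spread several dilutions from every flask on nonselective LB and retain them all, because sparse plates may become the countable ones. Blank plates will be held equally long to reveal contamination.
2. After one night at 37°C, we will mark the colonies and record provisional counts.
3. Plates will then stay at room temperature, protected from drying, and new colonies will be marked daily. We will schedule at least five days.
4. Counting will end once every strain has had two consecutive days without a new colony. Support for the five-day estimate is thin, so we will extend it as needed and establish it afresh for any new construct or sampling age.
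5. From plates with roughly 30–300 final colonies, we will calculate CFU/mL = colonies / (mL plated × dilution), where CFU means colony-forming units and dilution is a fraction.
6. The primary outcome will be the culturable fraction, which is CFU/mL divided by total cells/mL. The inactive control should approach one. Time to plateau will be reported separately, since a slow strain may survive either well or poorly.
7. We will divide each strain's overnight count by its final count. Overnight readings will be considered usable for comparisons only if these ratios are similar.
8. The fraction excluding SYTOX Green will be reported alongside the culturable fraction. An intact membrane does not establish that a cell can grow, and failure to grow does not establish lysis.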